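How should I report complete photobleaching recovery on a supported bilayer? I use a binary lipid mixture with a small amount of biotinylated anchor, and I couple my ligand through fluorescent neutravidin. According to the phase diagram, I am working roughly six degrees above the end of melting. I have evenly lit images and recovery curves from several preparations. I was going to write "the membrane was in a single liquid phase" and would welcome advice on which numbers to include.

Recovery goes to completion whenever the labelled anchors can move through connected fluid, even if that fluid surrounds solid islands. Islands a few hundred nanometres wide or smaller can also escape your microscope. Your diagram cannot exclude them, since coupling neutravidin seems able to generate gel several degrees above the bare lipids' melting range.

Your best evidence will be two atomic force microscopy scans, each around 3 µm across, at working temperature. Record one of the bare membrane, inject your experimental amount of protein, and record the other after an hour.

For numbers, give the mobile fraction, (final − postbleach)/(prebleach − postbleach), and the diffusion coefficient, 0.224 × radius²/half-time, assuming a short, uniform circular bleach. Put them beside values for a fully fluid control with the same support, anchors, coverage and temperature. Domains may cost you only about a sixth of the diffusion coefficient, so replicate carefully.

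This rests on one lipid pair and one linker, and the mechanism is unknown. Check that any patches vanish reversibly with heat and are absent from the coated control. Meanwhile, claim only mobile ligands in connected fluid, possibly containing gel nanodomains.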